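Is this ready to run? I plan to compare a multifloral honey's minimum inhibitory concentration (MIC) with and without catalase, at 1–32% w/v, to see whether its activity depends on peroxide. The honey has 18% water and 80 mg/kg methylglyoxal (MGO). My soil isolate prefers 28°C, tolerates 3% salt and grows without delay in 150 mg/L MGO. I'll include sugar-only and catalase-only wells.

Best answer. Reading a cause from a reagent's effect is risky whenever the reagent also relieves something else that is acting on the cells. With manuka and susceptible bacteria, catalase can ease MGO inhibition, which then gets counted as peroxide.

For that to happen, MGO must be inhibiting growth. Your strongest well holds only about 26 mg/L, far below a level that leaves your isolate unaffected.

So go ahead. MICs suit low-MGO honeys and tolerant bacteria, where growth can be all or nothing. Incubate for 24 hours, find the lowest concentration preventing growth in each series, and take a reproducible rise with catalase as evidence of peroxide activity.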